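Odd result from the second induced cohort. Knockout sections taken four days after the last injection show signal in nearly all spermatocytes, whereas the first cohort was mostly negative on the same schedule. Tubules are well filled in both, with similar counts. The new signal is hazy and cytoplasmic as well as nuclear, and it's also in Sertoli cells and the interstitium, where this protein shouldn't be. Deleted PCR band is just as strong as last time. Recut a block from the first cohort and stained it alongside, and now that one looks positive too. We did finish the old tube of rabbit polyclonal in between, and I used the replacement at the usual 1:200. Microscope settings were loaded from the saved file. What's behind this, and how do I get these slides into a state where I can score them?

The replacement antibody is almost certainly giving you background. A previously negative block has turned positive, with signal in cells that shouldn't express the protein, so there's no reason to suspect the deletion. Polyclonal lots vary in both concentration and specificity.

1. Most likely, 1:200 is now too strong. Compare the lot numbers and concentrations, then run 1:200, 1:500, 1:1000 and 1:2000 overnight at 4°C on wild-type and first-cohort knockout sections, ideally on the same slide. Choose the dilution that keeps wild-type nuclei crisp and leaves Sertoli cells and interstitium dark.
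2. The new lot may cross-react, in which case haze and true signal will fade together. Try blocking for an hour in 5 to 10% serum from the secondary's host, with longer washes in 0.1% Tween. If that fails, preadsorb against fixed knockout tissue, request the old lot or switch to a knockout-validated monoclonal.
3. Less likely, the secondary or block has gone off. A no-primary section in the same run will show this, and fresh reagents will fix it.

I'd stain fresh sections rather than rescue these slides by subtracting background. Run both cohorts together, reset exposure on the wild type, and score nuclear signal blind in stage-matched tubules, using SYCP3 to identify spermatocytes. Once a lot works, reserve several tubes.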